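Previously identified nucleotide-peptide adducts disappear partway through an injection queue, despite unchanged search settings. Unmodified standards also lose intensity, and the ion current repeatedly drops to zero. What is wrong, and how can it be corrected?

Your electrospray is most likely cutting out, usually because the emitter is fouled or partly blocked. Adduct degradation or a search problem would not explain weaker standards and an ion current that falls to zero. Pause the queue and freeze the remaining samples, then run solvent while watching the tip, spray current and pump pressure. Compare the pressure with your last good run.

Deposits, sputtering or raised pressure point to the emitter or a blockage upstream. Replace the emitter first, with the voltage off and the system depressurised. If pressure stays high, disconnect the column and trap in turn to find the restriction. If you enriched on TiO2 or IMAC beads, carried-over particles are a likely source.

Low or fluctuating pressure suggests air or a leak. Check solvent levels, purge the pumps and autosampler with fresh, degassed solvents, and run the leak test. Also check that the vials hold enough liquid, because small volumes evaporate during a queue and the needle then draws air.

Normal pressure with a droplet growing at the tip suggests poor electrical contact or a worn emitter. Clean and reseat the voltage connection, check the tip position, and return to your usual voltage, typically 1.8 to 2.2 kV for nanospray. If the spray is steady but the signal stays weak, clean the ion transfer tube. If dropouts continue, infuse calibrant through another source. A stable signal implicates the LC or nanosource, while continued dropouts warrant a service call.

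Resume once two or three standard injections give normal intensity and retention times. Then reinject a sample that previously showed the adducts, and repeat everything since the last good standard, because absences in those runs are uninformative. If only the standards recover, try a frozen aliquot, since the sample may have deteriorated while waiting.

To prevent a repeat, pass enriched eluates through a C8 plug, spin samples at about 16,000 g for ten minutes before transferring to vials, and run a standard every five or six injections.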